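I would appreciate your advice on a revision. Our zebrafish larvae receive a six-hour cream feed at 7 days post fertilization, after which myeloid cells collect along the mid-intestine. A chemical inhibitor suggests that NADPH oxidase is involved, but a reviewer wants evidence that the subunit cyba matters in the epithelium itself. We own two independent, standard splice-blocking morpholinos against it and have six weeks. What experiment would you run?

The customary move is to inject eggs, but that exposes leukocytes as well as epithelium, and little activity survives to day 7. People then turn to gavage or conjugates, believing that bare oligo cannot leave endosomes. In the pinocytic enterocytes of the mid-intestine, however, enough reaches its target from the surrounding water to alter a response.

Add each morpholino to a separate dish at 20 µM when the larvae are 6 days old, and set up a matched control dish. Wait 24 hours, then give the cream. Crucially, the feed and all later water changes must also contain 20 µM oligo. Count myeloid cells beside the uptake segment, expecting only partial loss of cyba.

This technique rests on sparse evidence, so show the reviewer your own validation. With fluorescein-tagged oligo, use flow cytometry to confirm labelling of cytokeratin-positive cells and its absence from macrophages and neutrophils. Sort labelled cells from 50–100 dissected guts and compare correctly spliced transcript against tagged controls by quantitative RT-PCR. Finally, run a concentration series around 20 µM, and mix fluorescent microspheres into the cream to check intake and transit.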